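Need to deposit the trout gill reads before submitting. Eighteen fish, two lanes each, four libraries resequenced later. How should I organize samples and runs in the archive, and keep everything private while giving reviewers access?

Use one BioProject with eighteen BioSamples, one per fish, and attach the lanes and resequencing as separate runs. Assuming one library per fish and one extra run for each resequenced library, that makes eighteen experiments and forty runs. For an expression study I'd submit through GEO, which deposits the reads in SRA for you and provides a simple reviewer token.

1. Fill in the GEO spreadsheet with one sample per fish, using the same names as in the manuscript. Include species, tissue, treatment, tank and sex where known.

2. List all of each fish's FASTQ files under that sample, keeping lanes separate and identifying mates if the reads are paired. Resequencing the same library only adds a run. If you remade a library, it counts as a new experiment from the same BioSample, so explain that to the curators.

3. Upload the demultiplexed, untrimmed, gzipped FASTQs with MD5 checksums, plus the gene count matrix, since GEO requires processed data. State the assembly and annotation versions and how you combined runs.

4. Set a release date about a year ahead. You can change it later, but the data must be released once the accession appears publicly, including in a preprint.

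5. Once the record is approved, generate the reviewer token and give it to the editor with the accession. It opens the metadata and processed files, but generally not the raw reads held in SRA.

If this isn't an expression study, submit directly to SRA with a future release date and create a reviewer link, which shows metadata only. ENA is equally good if your institute usually uses it. Whichever you choose, reviewers who want the reads themselves may need a separate anonymous download link sent through the editor.

Allow a couple of weeks for curation. Before uploading, make a sheet linking every file to its fish, library, flow cell and lane, which catches mix-ups and doubles as a supplementary table.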